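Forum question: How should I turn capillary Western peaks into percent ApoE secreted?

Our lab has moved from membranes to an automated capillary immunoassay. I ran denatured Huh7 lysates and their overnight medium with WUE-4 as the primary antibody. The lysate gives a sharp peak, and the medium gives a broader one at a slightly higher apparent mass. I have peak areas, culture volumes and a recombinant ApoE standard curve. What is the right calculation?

Best answer: The natural first move is to integrate the peaks, read them off the curve and divide medium by total. That probably underestimates the secreted share. WUE-4 responds weakly to sialylated ApoE, even when denatured, and secreted ApoE can carry much more sialic acid than the cellular pool. Your slower medium peak fits that pattern. Neither a wider integration window nor a standard curve restores the missing signal, so remove the sialic acid first.

1. Prepare lysates in 1% Triton X-100 with protease inhibitors. Leave out SDS, which can inactivate the enzyme. If the medium is dilute, concentrate it on a 10 kDa filter and check recovery.
2. Divide every medium and lysate sample into equal halves. Give one broad-specificity neuraminidase and the other buffer alone.
3. Incubate both at 37°C, initially for one hour.
4. Denature them and put each pair in the same run, with an enzyme-only capillary to reveal cross-reactivity. Include dilutions, since stronger peaks may leave the linear range.
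5. Confirm that the slow material shifts to a faster peak and that extra enzyme or time adds no area.
6. Sum the ApoE peak areas and calculate G = digested area / mock area. A larger G in medium than in lysate means that the undigested percentage was too low.
7. Scale the digested areas to the whole culture, calling medium M and cells C. Report 100 × M / (M + C).

The evidence for this effect is limited to one antibody on blots of cultured liver cell samples, so let your own pairs establish its size in capillaries. There is no general correction factor to borrow. Back up any important difference with mass spectrometry of unglycosylated peptides, and remember that the medium holds only what remains after reuptake and degradation.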